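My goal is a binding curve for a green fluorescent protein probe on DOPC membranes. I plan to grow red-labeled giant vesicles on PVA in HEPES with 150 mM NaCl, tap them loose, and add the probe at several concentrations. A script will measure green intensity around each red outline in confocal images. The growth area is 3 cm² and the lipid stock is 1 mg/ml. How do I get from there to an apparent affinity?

A curve fitted straight from that preparation could confuse membrane contacts with binding. In saline, vesicles grow as packed domes on the film, and tapping releases clusters. Where they touch, two bilayers contribute to one outline and the probe may have poor access, which distorts the intensity.

Obtain isolated vesicles first. Spread just 3.9 µl of stock over your 3 cm², vacuum dry for at least two hours, and swell for about an hour in 1 ml of buffer. Release them by softly pipetting 200 µl in and out just above the film. Do not tap, and do not sonicate, which introduces tubules and debris. Move them with a cut tip to glass pretreated for five minutes with 3 mg/ml beta-casein. The lipid amount is a qualitative starting point, so reduce it if the transferred rings are bunched.

Then measure background-corrected rim intensity at equilibrium on single, defect-free vesicles, using fixed imaging settings. If binding shows simple saturation, fit I = Imax × c/(Kd + c), where c is the free probe concentration and Kd is the apparent dissociation constant.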